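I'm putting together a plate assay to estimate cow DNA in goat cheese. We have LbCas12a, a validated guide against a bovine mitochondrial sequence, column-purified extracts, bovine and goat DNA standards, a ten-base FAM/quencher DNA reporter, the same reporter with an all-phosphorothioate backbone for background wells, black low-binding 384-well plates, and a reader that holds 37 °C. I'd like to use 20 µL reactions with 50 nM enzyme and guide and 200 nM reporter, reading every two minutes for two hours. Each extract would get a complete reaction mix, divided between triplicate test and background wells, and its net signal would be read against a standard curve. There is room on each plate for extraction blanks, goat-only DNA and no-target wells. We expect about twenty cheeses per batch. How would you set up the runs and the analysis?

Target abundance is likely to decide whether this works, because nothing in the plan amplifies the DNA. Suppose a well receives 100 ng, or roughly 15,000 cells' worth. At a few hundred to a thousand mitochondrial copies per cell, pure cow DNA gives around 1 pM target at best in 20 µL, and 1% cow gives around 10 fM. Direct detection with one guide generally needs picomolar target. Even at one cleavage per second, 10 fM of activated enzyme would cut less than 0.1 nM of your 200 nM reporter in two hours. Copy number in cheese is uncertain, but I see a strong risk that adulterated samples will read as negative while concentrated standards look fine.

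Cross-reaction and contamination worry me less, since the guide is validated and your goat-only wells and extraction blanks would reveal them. The background wells need more thought. What stops them from producing real signal? They receive enzyme, guide and bovine target, so everything rests on the backbone. Phosphorothioate slows many nucleases without necessarily stopping them, and any cutting by Cas12a would grow with cow content and then be subtracted as background. Results with this chemistry vary between labs, so run your reporter for two hours with and without a strong bovine target. A rise that needs target points to Cas12a cleavage and should not be read as contamination.

For the batches, I would take background from ordinary reporter without guide, splitting each mix before guide is added. To address sensitivity, put equal DNA inputs of samples and cow-in-goat standards, along with the blanks, through a limited-cycle PCR spanning the guide site and PAM. Twenty cheeses take 120 wells, leaving room for your controls. Fit early linear slopes, subtract the no-guide slopes, and interpolate on that plate's curve, reporting approximate bovine DNA percentage.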